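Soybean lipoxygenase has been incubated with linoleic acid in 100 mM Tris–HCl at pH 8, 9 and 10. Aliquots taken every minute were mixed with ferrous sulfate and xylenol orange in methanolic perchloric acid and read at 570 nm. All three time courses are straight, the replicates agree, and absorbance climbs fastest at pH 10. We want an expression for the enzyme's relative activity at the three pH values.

Start with how a reading arises. Within the linear range, the absorbance in condition j is

A(j) = B(j) + k(j) × c(j),

where B is the no-enzyme background, c is the product concentration and k is the color yield. Since c = v × t for a steady rate v, the corrected absorbance climbs at m(j) = k(j) × v(j). Hence

m(10) / m(8) = [k(10) / k(8)] × [v(10) / v(8)].

Comparing raw climbs, or using one standard curve, assumes that the first bracket equals one. Excess acid does not ensure this. In Tris, that bracket can be about two, so equal activities could look like a doubling. Because k multiplies every time point and replicate alike, tidy data offer no protection.

We must therefore measure k three times. Prepare a blank and hydroperoxide standards at each pH in the same 100 mM buffer batches, develop them exactly like the aliquots, and fit each linear region. Then compare v(j) = m(j) / k(j).

The evidence for this effect is limited to cumene hydroperoxide, so check that a known amount of linoleic hydroperoxide reads correctly at each pH.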